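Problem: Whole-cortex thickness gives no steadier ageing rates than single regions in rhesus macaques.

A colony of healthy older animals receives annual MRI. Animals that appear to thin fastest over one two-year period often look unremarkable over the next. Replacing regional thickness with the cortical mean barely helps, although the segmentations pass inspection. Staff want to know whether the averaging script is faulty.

Likely cause: A correct script can behave this way. Averaging discards real differences in regional thinning as well as noise. In healthy adult humans these effects roughly cancel, leaving the mean little better than a typical region. That balance is not established for macaques, so measure it.

Diagnosis: Process each animal's images longitudinally. Select animals with four or more scans covering over four years, remove curved age trends, sex and scanner effects, and fit slopes in percent per year. Their variance estimates S. From scans repeated days to weeks apart, take half the variance of percentage differences as E. Repeats within one anaesthetic session can understate error.

Compare the mean's S and E with regional values. If both are smaller by similar factors, the behaviour is explained. Confirm any apparently superior region using other colonies' data.

Remedy: Lengthen the observation window. Reliability equals S/(S + E/T), with T the summed squared deviations of scan times from their average. Spreading three evenly spaced scans over six years instead of two raises T from 2 to 18.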